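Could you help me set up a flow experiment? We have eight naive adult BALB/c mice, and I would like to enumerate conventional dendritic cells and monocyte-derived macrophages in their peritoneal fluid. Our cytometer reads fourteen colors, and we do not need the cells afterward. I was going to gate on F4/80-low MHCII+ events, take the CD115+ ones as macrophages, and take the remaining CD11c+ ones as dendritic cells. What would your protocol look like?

I would make one important addition, which is an antibody against RELMα. Your CD115+ gate will capture a CD11c+ group in which macrophages sit together with what appear to be dendritic cells. Every dendritic cell left there gets credited to the wrong lineage. RELMα picks out the monocyte-derived members, whereas buying CD64 or CD206 would leave the problem unsettled.

First, put the washes on ice, because CD115 is easily lost from warm cells. Count them, and label them with a fixable viability dye, CD45, Ly6C, CD11b, F4/80, MHCII, CD11c, CD115 and a dump of CD3, CD19, Ly6G and Siglec-F.

Second, fix and permeabilize them, and add anti-RELMα. Treat one extra tube exactly the same way without that antibody, and draw your cutoff from it.

Third, keep living CD45+ dump-negative singlets. Put the F4/80-high cells and Ly6C+ MHCII− monocytes to one side, and view your F4/80-low MHCII+ cells as CD115 versus CD11c.

Fourth, score cells with only CD115 as macrophages, even if they lack RELMα. Score cells with only CD11c as dendritic cells, keeping the few without CD11b.

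Fifth, divide the cells with both markers. Those above the RELMα cutoff go into your macrophage total, and those below go into your dendritic cell total. Do this for all eight mice individually, and scale to each lavage's cell count.

Finally, check your controls. You should see RELMα in the CD115-only cells and virtually none in monocytes or CD11c-only cells. Regard Ly6C+ cells in the RELMα− double-positive gate as likely monocyte descendants, and note how many events have neither CD115 nor CD11c. If the stain is smeared, present both extremes, with every double-positive counted first as one lineage and then as the other.

This approach has a thin evidence base and does not guarantee purity. If you later treat the mice, revalidate it, ideally through CCR2 or Flt3L dependence.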